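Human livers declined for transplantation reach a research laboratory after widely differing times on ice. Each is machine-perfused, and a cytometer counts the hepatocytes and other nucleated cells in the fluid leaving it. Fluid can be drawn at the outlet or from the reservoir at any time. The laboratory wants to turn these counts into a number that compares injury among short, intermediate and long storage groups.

Let h(t) be the release rate of intact hepatocytes and n(t) that of all nucleated cells. Ignoring losses in the circuit, fluid accumulated between times a and b has the hepatocyte share

S = 100 × ∫h(t)dt / ∫n(t)dt,

with both integrals running from a to b.

Lysed cells and cells still attached contribute nothing to h. A short opening window therefore measures only what is both intact and already loose. Moderate injury can supply many such hepatocytes, whereas severe injury yields them later. Early S can thus be several times lower in the worse organs.

To capture late release, the window must span the recirculation. A reservoir performs this integration physically. Divert the first effluent, recirculate for three hours, then mix and sample before flushing. Calculate 100 × hepatocytes / all nucleated cells. Since release varies over time, fix duration and pressure limits. Since the denominator can shrink with injury, report absolute counts too.

This timing rests on sparse rat evidence. For human livers, first test which of the initial, recirculated and final fractions correctly orders groups with independently established injury.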